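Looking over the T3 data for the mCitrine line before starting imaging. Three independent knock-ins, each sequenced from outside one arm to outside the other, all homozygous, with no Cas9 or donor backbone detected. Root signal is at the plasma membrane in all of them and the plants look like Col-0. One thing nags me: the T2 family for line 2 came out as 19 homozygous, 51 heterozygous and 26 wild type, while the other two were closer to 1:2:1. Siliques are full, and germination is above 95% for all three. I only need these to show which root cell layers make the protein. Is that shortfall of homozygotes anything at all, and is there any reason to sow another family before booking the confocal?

That shortfall is ordinary sampling noise, and there's no reason to sow another family. With 96 plants you'd expect 24:48:24, and your counts give a chi-square of about 1.4 with two degrees of freedom, or p of about 0.5. You'd see a deviation at least that large half the time. Full siliques, good germination and healthy homozygotes agree, so book the confocal.

For the session:

1. Grow all three lines and Col-0 on vertical plates and image at about five days.
2. Excite mCitrine at 514 nm and collect around 520 to 560 nm, using Col-0 at identical settings to judge autofluorescence.
3. Outline the cells with about 10 µg/ml propidium iodide for a minute or two. Include stained Col-0 to check bleed-through, since wall and membrane signals overlap.
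4. Take median sections and z-stacks from five to ten roots per line, covering the tip through the differentiation zone.

Neighbouring cells' membranes can't be resolved across a shared wall, so use the transverse faces within each cell file to assign the signal to a layer.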